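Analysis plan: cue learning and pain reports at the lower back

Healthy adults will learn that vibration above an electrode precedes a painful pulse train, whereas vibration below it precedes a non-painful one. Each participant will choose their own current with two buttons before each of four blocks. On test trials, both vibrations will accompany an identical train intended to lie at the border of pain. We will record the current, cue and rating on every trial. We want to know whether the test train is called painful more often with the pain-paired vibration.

**Rationale.** We will deliberately make the test train weaker than the self-set train, because a level chosen with buttons can hurt considerably more when imposed among painful trials. Even a below-threshold setting, shortened from five pulses to three, can be painful about three times in four. Ratings cluster near threshold, so an excess of a few points changes many classifications.

**Calibration.** The scale will run from −50 (no sensation) through 0 (pain threshold) to +50 (worst imaginable pain). With a neutral vibration present, participants will adjust five 0.5 ms pulses, separated by 5 ms, to −5 or lower. At that current, we will initially use one pulse for non-painful trials, seven for painful trials and at most three for tests.

**Check before enrolment.** A pilot will mix computer-delivered tests unpredictably among conditioning trials. We will calculate the proportion rated above zero for each cue and proceed when their average is near 50%. If it is too high, we will try two pulses or a target of −10. Neither change is validated, so we will pilot again and confirm that the painful train still hurts, lengthening it if needed.

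**Monitoring.** Participants will recalibrate between blocks, with both cues always sharing one test stimulus. This follows drift but leaves the self-adjustment bias in place. We will tabulate current, mean rating and proportion painful by block. Rising current alone will not be interpreted as habituation. If ratings rise with it, we will suspect that recalibration is overcorrecting.

**Primary outcome.** For each participant, we will subtract the proportion painful with the safe cue from that with the pain-paired cue. Departures from 50% will not count as conditioning, since they also reflect calibration.

**Limits.** Supporting evidence is limited, mainly to healthy young women. Our design cannot separate control, predictability and sensitization as causes of any overshoot.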